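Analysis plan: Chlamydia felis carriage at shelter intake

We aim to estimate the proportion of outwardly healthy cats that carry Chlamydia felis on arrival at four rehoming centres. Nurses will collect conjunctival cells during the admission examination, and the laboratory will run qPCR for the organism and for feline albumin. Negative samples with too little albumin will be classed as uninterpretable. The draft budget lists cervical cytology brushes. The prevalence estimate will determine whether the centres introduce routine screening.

Change the default collector to a small flocked swab before enrolment. On healthy feline conjunctiva, expect roughly five times the host DNA that a cervical brush provides. Stiff bristles help detach cells, but yield also requires contact, retention and release. Poor recovery could leave more samples uninterpretable and weaken the prevalence estimate.

Because the evidence covers few devices and workflows, a pilot will confirm this choice. Each cat will receive both devices, with eyes randomised. For 80% power, we need 8 × (SD/difference)² + 2 cats, or 34 to detect one cycle if the paired differences have an SD of two. Cats with inflamed eyes or positive tests will be replaced in the pilot only.

After routine extraction, we will measure albumin in duplicate, calculate brush Ct minus swab Ct for each cat, check normality and apply a paired t-test. The swab-to-brush yield ratio is (1 + E)^(mean difference), where E is the standard-curve efficiency.

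The survey will use the better device throughout and report prevalence among interpretable samples. Any claim of improved diagnostic sensitivity would require a comparison in infected cats.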